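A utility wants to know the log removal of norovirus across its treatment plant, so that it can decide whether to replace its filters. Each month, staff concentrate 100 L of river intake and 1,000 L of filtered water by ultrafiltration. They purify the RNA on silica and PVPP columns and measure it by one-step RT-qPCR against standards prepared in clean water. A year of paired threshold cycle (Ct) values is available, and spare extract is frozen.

Most analysts would add bovine serum albumin (BSA), convert Ct to copies per liter, and take log10(intake/filtered). To see what that assumes, follow the signal.

A reaction receives N RNA copies. Humic substances, concentrated with the virus and incompletely removed by the columns, leave only an effective fraction f to be copied. With fractional amplification efficiency E, the threshold T is reached when

N × f × (1 + E)^Ct = T.

For the same N in clean water, f = 1. Dividing the two equations gives

1/f = (1 + E)^ΔCt, where ΔCt = extract Ct − water Ct.

Each sample therefore reads as N × f, and

apparent log removal = true log removal + log10(f_intake/f_filtered).

The errors cancel only if both waters are equally inhibited, which clarity does not tell you. At full efficiency, about seven extra cycles of delay in the filtered water create two logs of false removal.

So f must be brought near one. BSA alone may recover a cycle or nothing. T4 gene 32 protein (gp32), which binds single-stranded nucleic acids and probably assists reverse transcription, can recover roughly five to eight.

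1. Put gp32 at 25 ng/µL and non-acetylated BSA at 400 ng/µL, final, in the bulk mix for samples and standards. Use 5 µL of template per 25 µL.
2. Check the benefit locally, because evidence is limited and differs between labs. Spike norovirus RNA into the worst extracts and water, and run no additive, BSA, gp32 and both in triplicate on one plate. Keep the mix with the fewest failures and least delay.
3. Rerun every extract with and without a norovirus spike, and calculate ΔCt after allowing for native target.
4. Above about two cycles, dilute or repurify and retest. Negatives that stay inhibited are inconclusive.
5. Calculate removal from pairs that pass, allowing for volumes, dilution and recovery.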